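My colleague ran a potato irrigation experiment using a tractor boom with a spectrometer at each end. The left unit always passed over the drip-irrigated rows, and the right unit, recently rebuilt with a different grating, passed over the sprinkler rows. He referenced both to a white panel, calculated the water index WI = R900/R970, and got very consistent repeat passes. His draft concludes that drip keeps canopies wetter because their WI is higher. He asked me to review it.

The conclusion is not yet supported, because each irrigation treatment was seen through its own optics. A different grating can offset a 970 nm index even after white referencing. The probable cause is the weak response of silicon at that wavelength, which magnifies stray light and leftover dark signal. Reading R970 just 2% high lowers WI by about 0.02, and repeat passes simply repeat the error. Such offsets are thinly documented, so he cannot borrow a correction or assume its sign.

The main thing I would ask for is a session with both sensor heads mounted together, recording the same potato canopy at the same instant. Height, field of view, panel and smoothing must match, and the plots should run from the wettest to the driest values in his dataset. He should also write down each unit's mirrors, grating and processing settings, and leave the hardware alone until this is done.

Taking the left unit as the standard, he should compute d = WI(left) − WI(right) for every plot and graph it against the average of the two. A level band of points means he can add mean d to all the sprinkler values. A tilted band calls for WI(left) = a + b × WI(right), fitted by Deming regression to allow for noise in both sensors. If the bias proves negligible, his values can stand.

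Next, he should apply the conversion to plots kept out of the fit, ideally recorded on another day, and confirm that the disagreements scatter around zero. The drip advantage is reportable only if it exceeds the combined uncertainty from calibration and plot variation.

Should pairing be impossible, the draft must say that irrigation and sensor effects are inseparable. Leaf water potential, backed by stomatal conductance, could answer his question independently. Any greenness indices from the boom need their own check.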